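A hasty reader would call the nonfluorescent fibroblasts in a freshly injured mouse heart inactive. Yet the activation reporter misses most cells that already contain the activation protein, probably because it trails behind. Bright cells are mostly genuine, while dark ones are a mixture.

My other reading concerned mouse cortex, where small tracer injections miss the earliest-born neurons that project to lower brain regions. Putting all unlabelled cells in the other class can reverse the apparent birth order. Both methods give trustworthy positives, but miss too many cells for their negatives to mean much.

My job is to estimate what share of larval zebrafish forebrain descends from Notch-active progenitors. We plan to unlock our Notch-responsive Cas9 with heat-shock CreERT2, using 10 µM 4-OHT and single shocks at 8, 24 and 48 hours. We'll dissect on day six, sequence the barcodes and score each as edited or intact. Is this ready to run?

I'd be interpreting the unmarked remainder after only a few chances at marking, and that remainder collects everything the method missed. Intact barcodes are my dark fibroblasts and untraced neurons. Progenitors that signal without recombining would make me underestimate the share, and perhaps invent a Notch-independent lineage. The heart problem can be eased by harvesting later, but waiting won't remove my stop cassettes.

So it isn't ready. One shock edits around a fifth of brain barcodes, and three spaced ones apparently add little, probably because CreERT2 is available so briefly. I'll keep the early shock, 35 minutes at 37°C, followed by 4-OHT overnight. At 24 hours, each embryo goes into a PCR tube with 100 µl of drug for 16 rounds of 25 minutes at 37°C and 45 at 28.5°C, with fresh drug after round four. Limited evidence suggests about four fifths edited, without extra deaths, which I'll check against single-shock siblings. Deletions will grow, so I'll retain short amplicons and report the unmappable fraction.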